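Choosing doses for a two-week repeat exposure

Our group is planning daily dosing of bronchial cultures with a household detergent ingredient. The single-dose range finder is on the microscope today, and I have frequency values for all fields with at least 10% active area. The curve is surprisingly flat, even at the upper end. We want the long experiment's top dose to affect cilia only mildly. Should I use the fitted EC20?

Best answer: First find out which inserts are alive. Largely dead tissue can pass your area filter and yield a normal frequency, since both numbers derive from the same image fluctuations. That can flatten the curve and put your EC20 at a lethal dose.

Save basolateral medium for LDH now. After filming, wash, measure transepithelial resistance, run resazurin and fix representative inserts. Viability is 100 × (sample − blank)/(vehicle − blank), with vehicle matched by donor and run.

Treat an insert as destroyed if viability is under 50% and high LDH, barrier collapse or cell loss supports that. This threshold is provisional, so compare it with your sections before locking it. Low resistance or high LDH alone is insufficient.

Refit frequency and area without the destroyed inserts. Keep low areas from survivors, and use frequency only where beating is visible and above noise. See whether cutoffs of 30% and 70% change your choice. Pick a top dose below the cytotoxic range, using the highest no-effect and lowest effect doses as guides if too few remain for a curve.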